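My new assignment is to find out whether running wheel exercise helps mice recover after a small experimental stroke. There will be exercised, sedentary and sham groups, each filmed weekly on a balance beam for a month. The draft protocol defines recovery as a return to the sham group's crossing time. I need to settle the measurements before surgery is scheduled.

I should grade every attempt as a walk, crawl or failure, and keep time and hindlimb slips alongside that grade. Mice in at least one mildly impaired line often crawl at close to walking speed. If ours do that after a stroke, I could declare them recovered while they still cannot walk the beam.

I will run three trials on each of four diameters, 12, 10, 8 and 6 mm, remembering that going widest first mixes size with practice and fatigue. Dragging the belly or clasping the sides will count as crawling, while falling, jumping or needing rescue will count as failing. Someone blind to group will score the footage, and I will divide walks by all attempts for each animal, beam and week.

I cannot assume the effect carries over, especially as labs disagree and some crawling lines are plainly slow. I will therefore compare times between groups and between styles on matching beams. If stroke mice regain sham speed while still crawling or failing more, walking success will become a main measure of recovery.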